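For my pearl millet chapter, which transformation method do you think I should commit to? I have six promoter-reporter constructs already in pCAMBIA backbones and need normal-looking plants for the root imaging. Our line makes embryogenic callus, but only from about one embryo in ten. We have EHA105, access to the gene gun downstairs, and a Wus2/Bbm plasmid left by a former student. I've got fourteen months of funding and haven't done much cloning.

I'd commit to EHA105, mixing a reporter strain with a separate Wus2/Bbm strain. This needs no cloning, and transient morphogene expression can boost regeneration while leaving some plants morphogene-free.

1. Sequence the inherited plasmid to confirm it is a binary vector with cereal-active promoters, ideally without your plant selection marker. Wus2 itself needs a strong promoter, such as maize PLTP, to stimulate neighbouring reporter-only cells. A weak one like Axig1 may give no plants, so request another helper if you find that.
2. Pilot one reporter on 100 immature embryos with helper and 100 without. Try 9:1 reporter to helper, OD600 0.5, 200 µM acetosyringone and three days of co-cultivation.
3. Select only for the reporter construct, and discard Wus2/Bbm-positive plants, since these genes can distort roots.
4. Image T1 roots from at least three independent lines per construct.

Sow donors fortnightly, starting now. If you have no transgenic shoots by month four, bulk up your best callus and bombard it with reporters alone, accepting more multicopy insertions.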